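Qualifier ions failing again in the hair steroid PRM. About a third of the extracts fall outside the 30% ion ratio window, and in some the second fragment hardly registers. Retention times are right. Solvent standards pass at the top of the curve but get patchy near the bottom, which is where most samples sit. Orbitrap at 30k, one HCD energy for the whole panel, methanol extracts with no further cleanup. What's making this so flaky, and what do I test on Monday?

Most likely you have too few qualifier ions, since even clean standards fail at low levels. Weak fragments fluctuate and drop below the Orbitrap's noise threshold. A shared collision energy probably starves some qualifiers, and suppression from crude hair extract makes it worse.

On Monday, check injection times first. If they hit the maximum, raise it to about 110 to 120 ms and use 60k, scheduling windows to keep eight to ten points per peak. If AGC fills early, raise the target and narrow isolation to about 1 m/z, because background may be using up the capacity. Then try NCE 20 to 70 for each steroid, optimizing for the weaker fragment, and inject a low standard six times with the old and new settings.

Next, compare failing extracts, the same extracts spiked, and an equivalent solvent standard. A reduced spike response means suppression, so add SPE or supported liquid extraction. A ratio consistently skewed despite good signal suggests interference, which needs another fragment or a shallower gradient.

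If sensitivity still falls short, clean up more hair into a smaller final volume, or move to a triple quadrupole. Keep the 30% window, take reference ratios from standards near sample levels, and flag results below the lowest reliably passing level as unconfirmed.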